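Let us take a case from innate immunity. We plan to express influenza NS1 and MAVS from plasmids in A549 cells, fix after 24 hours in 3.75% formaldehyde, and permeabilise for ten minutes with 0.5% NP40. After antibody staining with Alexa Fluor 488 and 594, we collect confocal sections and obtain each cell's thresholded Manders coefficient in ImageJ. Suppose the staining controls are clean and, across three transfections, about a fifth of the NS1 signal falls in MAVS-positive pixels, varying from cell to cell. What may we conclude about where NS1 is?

I picture an NS1 molecule during those 24 hours, moving through the cytosol and often entering the nucleus, while MAVS sits anchored mainly on mitochondria. Formaldehyde then crosslinks it to its neighbours over minutes. Could the NP40 wash it away and leave a distorted picture? In unfixed cells it certainly could, but here the detergent comes after fixation. Changing a fifth into a majority, or into almost nothing, would take heavy, selective loss, which is unlikely after ordinary fixation.

Next I wonder whether the calculation creates the number. The Manders coefficient is a defined quantity, here the share of NS1 intensity in pixels above the MAVS threshold, so programs using the same definition, region and thresholds should agree. Moving the threshold will shift it somewhat, but with clean staining controls and a consistent rule, I would not expect a minority to become a majority. The reverse coefficient answers a different question, so I would state the direction.

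Finally, an NS1 molecule drifting past a mitochondrion looks the same as one bound to MAVS, because the microscope blurs roughly 250 nm laterally and more in depth. If MAVS-positive pixels cover around a fifth of the area NS1 occupies, diffuse protein could give this overlap. That is quite plausible, and a claim of enrichment would need comparison with that area fraction. It does not alter the description of where the signal lies.

I would conclude that NS1 partly colocalises with MAVS in these co-transfected A549 cells at 24 hours. About a fifth of its signal in the sampled sections lies in MAVS-positive regions, varying between cells, and about four-fifths lies elsewhere. That is compatible with some NS1 being at or near MAVS-bearing mitochondria, without establishing recruitment or binding.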